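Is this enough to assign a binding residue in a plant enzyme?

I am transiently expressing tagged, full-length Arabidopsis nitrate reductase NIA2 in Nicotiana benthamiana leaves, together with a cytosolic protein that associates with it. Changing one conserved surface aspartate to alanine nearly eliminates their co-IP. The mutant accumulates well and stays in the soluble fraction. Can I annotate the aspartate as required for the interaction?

Not yet. Leaves inhibit NIA2 through phosphorylation at S534, and your substitution might increase this, reducing binding without removing a contact. Precipitate wild type, your mutant, S534A and the double side by side. Measure partner and phospho-S534 relative to recovered NIA2. Does your mutant carry more phosphate than wild type, while the double binds as well as S534A? Then the aspartate probably affects regulation and is not required. If the double also binds poorly compared with S534A, a contact is possible, but check folding before annotating it.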